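Dear Amara,

Can the step that makes a measurement possible also change its answer? Physiologists pace stem-cell-derived heart cells electrically so that all beat at one rate. This can conceal genetic differences in beat duration, probably because each stimulus arrives before differences in starting voltage have developed.

Yeast researchers track clumps of the protein Sup35 by adding a tagged fragment of it. Even at natural levels, the fragment can erase a mutation's effect on clump size, possibly by attracting the machinery that breaks clumps apart.

Both aids act on living material, and since every sample gets them, nothing looks amiss. Now consider your project.

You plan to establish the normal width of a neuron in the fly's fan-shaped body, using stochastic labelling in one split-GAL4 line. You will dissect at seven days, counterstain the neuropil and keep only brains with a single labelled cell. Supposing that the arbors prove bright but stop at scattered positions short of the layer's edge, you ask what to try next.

More dissections would be tempting, but your driver accompanies every neuron, as pacing accompanies every beat and the fragment every clump. Those examples only tell us where to look. The direction comes from limited observations in flies, where a split-GAL4 line can apparently cut short the arbors it labels, perhaps through toxicity. You might reproduce that defect indefinitely, and describe a layer-spanning neuron as a local one.

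Start with the brains you would have rejected for containing several cells. Measure the familiar types in them against the same types in other lines, since shortening in several would point to your line. You cannot simply switch off your aid, as the physiologist can, because the cell would vanish from view. Instead, find it with a driver sharing neither hemidriver, identifying it by soma, tract and other arbors. Accept partial coverage only if it appears there too.

Best wishes,
Ruth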